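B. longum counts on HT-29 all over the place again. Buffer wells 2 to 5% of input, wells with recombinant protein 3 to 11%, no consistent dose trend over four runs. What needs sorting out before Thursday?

Sort out clumping first. Higher, more scattered counts with protein could mean it is aggregating the B. longum. Incubate bacteria with buffer or your top dose for the usual assay time and compare under the microscope. If they clump, pretreat only the HT-29 and rinse before adding bacteria.

The protein might also raise counts by bridging bacteria to HT-29, even after rinsing. Wash those same suspensions and stain for its tag. If it binds, plan to run a fragment alongside it, verified to bind HT-29 but not bacteria.

Next, inspect monolayers after washing, and wash more gently if they are patchy. Oxygen exposure and culture age also shift counts, so harvest at a fixed growth stage and plate promptly, using reduced diluent with 0.05% cysteine.

Before Thursday, normalise each run to its own buffer wells. Scatter within runs suggests clumping or washing, while shifts between runs suggest the cultures. A repeat needs 48 hours for colonies, so if time is short, report no consistent inhibition, with a possible increase still unresolved.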